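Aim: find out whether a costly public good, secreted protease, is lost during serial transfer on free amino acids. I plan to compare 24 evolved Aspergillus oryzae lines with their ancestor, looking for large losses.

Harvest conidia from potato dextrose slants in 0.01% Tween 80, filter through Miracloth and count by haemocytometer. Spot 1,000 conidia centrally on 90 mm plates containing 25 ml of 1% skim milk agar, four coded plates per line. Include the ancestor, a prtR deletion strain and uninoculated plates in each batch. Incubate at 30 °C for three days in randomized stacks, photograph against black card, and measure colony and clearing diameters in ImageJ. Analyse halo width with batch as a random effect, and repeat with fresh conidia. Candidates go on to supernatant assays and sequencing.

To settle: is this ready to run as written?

Conidia spotted on milk agar swell, germinate and then send hyphae steadily outward. The protease they secrete must diffuse and digest casein ahead of that advancing edge to produce a measurable halo. Aspergillus oryzae spreads quickly at 30 °C, at a rough estimate of five millimetres in radius per day, while a protein diffuses roughly a few millimetres in a day and gains distance ever more slowly. By day three, the colony may therefore cover most of the area it has cleared, leaving a thin rim or no visible halo even when secretion is healthy.

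That matters especially for evolved lines, whose spreading rates may have changed during transfer. A faster line could overrun its clearing and look like a protease loss, while a slower line could retain a halo despite secreting less. Subtracting colony diameter does not separate these effects. The ancestor and prtR deletion would reveal a poor measuring range, but only after the batch had been run. Supernatant assays would remove false candidates without recovering the lines that were missed.

Other concerns carry less weight. Repression from the amino acid medium is unlikely to persist through sporulation on slants and three days on milk. Milk supplies some lactose and small nitrogen compounds, but there is no added glucose or ammonium to suppress protease strongly. The trace of Tween is shared by all strains, and counted, filtered conidia give comparable starting material. Clearing unrelated to the main secreted proteases should show up in the deletion control.

The screen is probably not ready as written, because colony spread risks hiding or imitating the losses being sought. The one change is to restrict radial growth by adding Triton X-100 to the agar, at roughly 0.1% initially. As a precaution, pilot that medium with the ancestor and prtR deletion, and start the 24 lines once the ancestor gives a broad halo and the deletion gives little or none.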